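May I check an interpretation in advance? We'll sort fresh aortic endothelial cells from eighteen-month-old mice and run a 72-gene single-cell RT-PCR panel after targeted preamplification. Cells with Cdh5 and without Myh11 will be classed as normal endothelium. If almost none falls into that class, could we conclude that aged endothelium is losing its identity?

Your classification turns any trace into a disqualification. Rules of that kind undercount real cases that naturally have some of the trait. In plant genomics, discarding every upstream reading frame ever found fused to its gene's coding sequence loses real regulators, which are sometimes spliced that way.

Likewise, otherwise ordinary aortic endothelial cells can all carry low Myh11, though the evidence is modest and the reason unknown. Your rule could empty the class, and you would blame age.

Weak Myh11 alone establishes no transition, so measure it against smooth muscle from the same vessels. Where the populations separate clearly, put the boundary midway between their median Cts and accept Cdh5-positive cells on the weaker side. Look for Gpr116 and Eltd1 to support endothelial identity, and Lgr6 and Mrgprf to reveal muscle character. Do the same in young mice before attributing anything to ageing.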